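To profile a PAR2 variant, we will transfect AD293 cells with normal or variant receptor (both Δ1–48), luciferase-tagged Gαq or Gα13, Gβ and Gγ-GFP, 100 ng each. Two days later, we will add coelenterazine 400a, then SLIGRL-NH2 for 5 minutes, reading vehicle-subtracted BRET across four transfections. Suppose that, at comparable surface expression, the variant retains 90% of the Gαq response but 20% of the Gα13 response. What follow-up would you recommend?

If this eventually proved not to be a preferential G13 defect, the likeliest culprit would be reading both pathways at one peptide concentration. A generally weakened receptor could still saturate the Gq sensor while losing most of its G13 response, and surface expression would look fine. In a simple saturation model, a tenfold general loss of efficacy gives your numbers if Gq coupling starts roughly sixty times more efficient than G13 coupling. That is possible, but it is a large disparity for dissociation sensors, which amplify much less than calcium or reporter assays. Saturation could exaggerate the selectivity more easily than create all of it.

Endogenous PAR2 in these HEK293-derived cells could also prop up the Gq response. To make an inactive variant look 90% normal, however, it would have to supply nearly the whole signal against an overexpressed sensor, which seems unlikely. A transfection without receptor plasmid would settle that cheaply.

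Finally, vehicle subtraction would conceal a variant that had already dissociated much of the G13 sensor before you added peptide. That would require strong constitutive activity and is less likely than lost coupling, but you can check it by comparing the raw baseline ratios you will already have.

I would treat this as a probable preferential loss of G13 coupling and follow it with full SLIGRL-NH2 concentration–response curves for both sensors, at matched surface expression and with the empty-vector control. Compare the variant's change in log(Emax/EC50) between pathways, and repeat at a lower receptor level to reduce any reserve. A larger loss for G13 would confirm selectivity, whereas similar losses would indicate a generally weaker receptor. If it holds, test full-length receptors with trypsin in PAR2-null cells, measuring IP1 for Gq and RhoA activation under Gq inhibition for G12/13, to see whether the difference survives natural activation and reaches downstream signalling.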